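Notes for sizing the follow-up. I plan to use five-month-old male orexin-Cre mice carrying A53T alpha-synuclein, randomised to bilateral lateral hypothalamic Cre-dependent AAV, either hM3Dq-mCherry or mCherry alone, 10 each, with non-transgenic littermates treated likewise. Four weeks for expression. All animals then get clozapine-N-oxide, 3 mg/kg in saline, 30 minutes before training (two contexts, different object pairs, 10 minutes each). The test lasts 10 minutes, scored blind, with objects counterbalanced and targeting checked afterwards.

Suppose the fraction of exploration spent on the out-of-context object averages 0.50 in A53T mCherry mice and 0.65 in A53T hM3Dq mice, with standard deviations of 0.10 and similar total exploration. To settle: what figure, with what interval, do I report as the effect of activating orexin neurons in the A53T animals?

An orexin neuron expressing hM3Dq has had four weeks to place the receptor in its membrane. After injection, it begins to depolarise within roughly 15 to 30 minutes and typically stays more excitable for hours. Both training sessions therefore fall within the active period, including the transfer between contexts. Consolidation is probably covered too, as is the test if it follows within a few hours. This limits any claim about which stage of memory benefits, but leaves the treatment comparison intact.

The mouse also experiences handling, an injection and some conversion of clozapine-N-oxide to clozapine, which can affect arousal. However, the mCherry animals receive the same surgery, injection and dose. To produce a 0.15 difference, the drug's off-target action would have to differ substantially between randomised groups of the same genotype, which is unlikely.

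A more wakeful mouse might simply investigate more. Yet total exploration is similar, and with counterbalanced objects, general activity gives no reason to favour the one in the wrong context. Better attention during training could contribute, but that would be part of the effect of activating these neurons.

The figure to report is therefore the difference between the A53T groups, 0.65 minus 0.50, or 0.15. Its standard error is 0.10 × √(2/10), about 0.045, and with 18 degrees of freedom (t = 2.10), the 95% confidence interval is 0.06 to 0.24. This is a 15 percentage point increase in exploration directed at the out-of-context object, from a control mean at chance, with p about 0.004. The non-transgenic groups show whether the benefit is specific to A53T and do not enter this estimate. For the follow-up, ten per group gives roughly 89% power if the true difference is 0.15, while about 17 per group would give 80% power for a more cautious 0.10.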